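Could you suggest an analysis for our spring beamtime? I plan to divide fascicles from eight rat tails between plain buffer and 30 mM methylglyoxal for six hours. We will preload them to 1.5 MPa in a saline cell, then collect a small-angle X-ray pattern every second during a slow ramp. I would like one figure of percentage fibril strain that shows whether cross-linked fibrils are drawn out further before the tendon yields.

The same preload will not give your two groups the same starting period. Six hours in 30 mM methylglyoxal leaves rat-tail collagen about 1 nm shorter in D at 1.5 MPa. Your treated fibrils would thus show around 1.5 percentage points more strain simply by arriving at the same period as controls.

Begin by tabulating D₀ from the earliest pattern of each ramp, and compare the groups. Keep your single figure if they agree within precision, or differ by little against the controls' extension to yield.

More likely, the gap will be a third to a half of that extension. In that case, I would start by locating tissue yield with a 0.2% strain offset and reading absolute D there. The treated-minus-control difference in extension equals the difference in yield period minus the difference in starting period, and readers need both numbers.

Plan on four panels, showing starting period, yield period, fibril strain and stress. Let the yield-period panel decide whether you say that treated fibrils reach a longer spacing.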